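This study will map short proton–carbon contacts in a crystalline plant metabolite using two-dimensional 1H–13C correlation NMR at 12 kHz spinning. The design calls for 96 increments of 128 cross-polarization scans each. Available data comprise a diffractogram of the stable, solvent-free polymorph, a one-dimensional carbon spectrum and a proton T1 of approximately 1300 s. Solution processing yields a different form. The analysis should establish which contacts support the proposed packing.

Every increment waits on proton recovery, just as a one-dimensional experiment does. At 1.3 × T1 per scan, the untreated solid would require about eight months. Trimming increments cannot close that gap.

We will therefore dope a portion mechanically. Anhydrous copper(II) chloride will be added at mole fraction x = 0.016, using 134.45x/[M(1 − x)] grams per gram of metabolite of molar mass M. The mixture will receive 30 minutes of solvent-free ball-milling at 30 Hz. Paramagnetic copper introduced this way can turn a T1 exceeding 1000 s into one near 1 s while the packing is retained. That would make the experiment a matter of hours.

Because support for the recipe is sparse, and some solids amorphize or react with copper, acceptance requires an unchanged diffractogram and carbon shifts, with usable linewidths. Failing that, we will mill new material less vigorously. Saturation recovery, including long delays to expose undoped regions, will supply the T1 used to reset the recycle delay. Only then will we record the correlation spectrum and compare its cross-peaks with the proposed contacts.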